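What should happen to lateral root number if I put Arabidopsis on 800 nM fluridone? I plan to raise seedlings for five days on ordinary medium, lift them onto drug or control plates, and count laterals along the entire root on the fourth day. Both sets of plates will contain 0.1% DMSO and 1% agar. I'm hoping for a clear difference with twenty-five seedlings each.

**Best answer:** Most people would ask about solvent effects, but your controls get the same DMSO. I'd look instead at "the entire root", which puts material of two different ages, from before and after dosing, into one measurement. A change restricted to one fraction gets muted by whatever else is measured with it. Protein researchers see this when a kinase alters just the few complexes it binds: assay all the complexes together and nothing seems to happen.

Your first five days' growth is the fraction whose response could vanish, and the remaining root actively offsets it. You may get similar totals and wrongly blame any rise in density on reduced length.

Expect a real increase in laterals on the root that you transferred, apparently driven by an early, temporary auxin rise, and a steep decrease on whatever grows next. To see both, mark the tips as you lay the seedlings down, and image each day. On days three and four, record number and length separately above and below the mark, and test each zone against that zone on DMSO. Don't settle for counting below the mark, because the extra laterals are above it.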